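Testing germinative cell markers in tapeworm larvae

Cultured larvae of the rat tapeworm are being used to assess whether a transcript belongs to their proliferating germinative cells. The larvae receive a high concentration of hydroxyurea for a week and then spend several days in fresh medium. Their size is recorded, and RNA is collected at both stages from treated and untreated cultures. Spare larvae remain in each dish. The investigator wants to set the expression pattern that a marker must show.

Establish whether proliferation restarts before requiring expression to rebound. In juvenile liver fluke, limited evidence indicates that three days after a week of 25 mM hydroxyurea, growth resumes while EdU-positive nuclei remain scarce. That does not predict tapeworm behaviour, but it makes size an unsafe guide. Pulse treated and age-matched untreated larvae with EdU after washout, and calculate treated-to-control ratios for labelled nuclei, known markers and the candidate. If labelling stays low, a true marker should stay low too. Require rebound only at a dose that lets labelling return.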